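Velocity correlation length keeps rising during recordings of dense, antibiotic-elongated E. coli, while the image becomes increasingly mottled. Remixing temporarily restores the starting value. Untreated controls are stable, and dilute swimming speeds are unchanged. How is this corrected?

The elongated cells are most likely aggregating, and clumps moving together could inflate the correlation length. Cephalexin elongation can strongly increase aggregation through the adhesin Antigen 43, encoded by flu, even when dilute swimming is normal. Mottling that resets on mixing fits this, although settling or oxygen depletion could contribute.

To separate these, inspect a mottled sample at high magnification and several depths. Clumps that keep the same members indicate adhesion or entanglement, accumulation at the bottom indicates settling, and slowing away from air edges indicates oxygen limitation, which dilute speed measurements would miss.

For clumping, use a Δflu strain for both lengths. Confirm that the untreated mutant's collective motion matches its parent's, and that elongated mutants swim normally and stay dispersed through your densest, longest recording, since other strains or drugs may give clumps for other reasons. Until adhesion is excluded, don't attribute differences to length.

Meanwhile, wash gently into fresh, low-salt motility buffer with 0.1 mM EDTA and about 0.01% Tween 20, and coat the chamber with BSA, though these may not stop Antigen 43 binding. If clumping persists, shorten the antibiotic exposure or lower the density, matching controls by volume fraction. Check that length stays constant during recording, since cells keep elongating if nutrients remain. For settling or oxygen limitation, use a shallower chamber with a gas-permeable PDMS lid.

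Until it is stable, record at a fixed time after mixing, using several fresh loadings. For existing movies, keep only the early window where both image intensity variance and correlation length are flat, and avoid detrending, because the suspension itself is changing. If the patches continually exchange actively swimming cells and survive these fixes, they may be real collective clustering, which should be reported as a function of time.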